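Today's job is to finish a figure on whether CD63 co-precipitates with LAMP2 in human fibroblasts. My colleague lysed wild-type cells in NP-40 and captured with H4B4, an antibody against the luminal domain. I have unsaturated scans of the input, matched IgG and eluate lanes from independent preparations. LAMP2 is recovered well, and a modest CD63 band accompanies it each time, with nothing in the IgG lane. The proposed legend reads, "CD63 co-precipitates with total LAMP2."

I first need to check whether the legend claims more than the antibody can deliver. LAMP2 pulldowns become misleading when a tail antibody is trusted to isolate one splice form. In particular, the anti-LAMP2B antibody ab18529 can recover a good deal of LAMP2A, which associates with CD63 and Alix. If this figure credited LAMP2B on that basis, I would want a LAMP2A blot of the eluate and a repeat in LAMP2A-knockout cells.

Here, though, H4B4 recognizes the luminal domain that A, B and C share, and the legend concerns total LAMP2. Collecting all the isoforms is the intention. Even if LAMP2A carried every bit of the CD63, the sentence would be true, so isoform blots and knockouts would not change it.

The standard comparison is enough. I will confirm that equal amounts of lysate went onto the beads, show the input, IgG and LAMP2 lanes side by side, and name the antibody and detergent in the methods. The legend can stay as written, since it makes no claim of direct binding.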